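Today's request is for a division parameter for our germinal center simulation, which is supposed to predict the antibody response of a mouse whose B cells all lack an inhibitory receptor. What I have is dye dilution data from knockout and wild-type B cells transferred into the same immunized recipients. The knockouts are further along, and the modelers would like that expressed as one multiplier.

That multiplier could turn suppressed wild-type division into a knockout speedup, even if I normalized it to control mixes. I should request matched, simultaneous transfers pairing one wild-type reference preparation with either knockout or wild-type littermate cells. Then I will compare division in knockouts versus littermates, and in the reference cells between groups, with intervals across mice. The evidence that partners shift is limited, so I must measure it here. Only the first comparison describes the knockout's change. Since the simulated mouse has no wild-type competitors, I also want unmixed transfers before supplying a number.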